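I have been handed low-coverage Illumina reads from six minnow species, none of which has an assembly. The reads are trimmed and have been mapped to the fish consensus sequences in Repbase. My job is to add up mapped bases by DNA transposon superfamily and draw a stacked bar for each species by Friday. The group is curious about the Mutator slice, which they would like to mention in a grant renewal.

Each read will take the name of the consensus it maps to. If that name is wrong, the whole family lands in the wrong slice, however good the mapping quality. Repbase's zebrafish Mutator entries have lacked transposase support, so I need to examine our release before adding anything up.

I will pull every consensus that attracts reads, translate all six frames, and compare them with trusted transposases from diverse Mutator-like elements, hAT, P and the other superfamilies. The entries under test stay out of that reference set. Then I will profile-align candidates to a curated DDE catalytic domain alignment and look for the three catalytic residues within their conserved blocks. A few divergent, known Mutator elements, held back from the references, should pass too.

Only supported families get a named slice, along with any tied to them by shared termini and target site duplications. Everything else goes in grey as unconfirmed. If Mutator empties, the legend will say "none confirmed" and give the raw total. I cannot claim absence, since old elements can lose the domain.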